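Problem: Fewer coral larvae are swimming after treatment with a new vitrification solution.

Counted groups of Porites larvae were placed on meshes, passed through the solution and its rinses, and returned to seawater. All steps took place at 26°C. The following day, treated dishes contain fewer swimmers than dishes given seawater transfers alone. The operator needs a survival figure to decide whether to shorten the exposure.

Score these dishes by the usual count. Extra swimmers are a concern after vitrification and warming, which can apparently crack a larva into several pieces that pass for small larvae. These animals stayed at 26°C throughout, so that source of double counting is absent.

Count the larvae that have normal form and swim directionally, divide by the starting number, and multiply by 100. Do the same for the seawater dishes. If survival is consistently lower across treated replicates, suspect chemical toxicity or osmotic injury, and try a shorter exposure or more gradual addition and rinsing.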